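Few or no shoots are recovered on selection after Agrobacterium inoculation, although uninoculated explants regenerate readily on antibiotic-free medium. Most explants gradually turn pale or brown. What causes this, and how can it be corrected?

The likeliest cause is that selection kills the explants before their few transformed cells can form shoots, because it is too strong, too early or acting on very little transformation. Your control shows that the regeneration medium works, but tests neither the antibiotics nor the bacteria.

Run a kill curve and use the lowest dose that just prevents regeneration, for example testing 0, 25, 50, 75 and 100 mg/L kanamycin or 0, 2.5, 5, 10 and 20 mg/L hygromycin. After co-cultivation, allow five to seven days with only the antibacterial antibiotic before selecting. Subculture fortnightly and trim dead tissue. Confirm that the agent matches the plant marker, rather than the vector's bacterial marker.

Poor T-DNA delivery looks much the same, since untransformed tissue is supposed to die. Use young explants, two days of preculture and 100 to 200 µM acetosyringone, co-cultivate at about 22°C, and try EHA105 or AGL1 if expression remains scarce. If your explants are bud clusters that leave co-culture clean and healthy, they may need longer, so test six days against three, on barely damp filter paper without agar to limit overgrowth.

Agrobacterium injury is next, especially if browning starts early at cut edges. Reduce the inoculum to OD600 0.1 to 0.3, blot well and co-cultivate for two days on filter paper. Ascorbic acid at 50 to 100 mg/L may help. Less often, the antibacterial antibiotic suppresses regeneration, in which case replace cefotaxime or carbenicillin with 150 to 300 mg/L timentin.

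One experiment will separate these. Grow uninoculated explants with and without the antibacterial antibiotic, and inoculated explants with that antibiotic under no, delayed and immediate selection. Use about 30 per treatment, and score a reporter, if available, at four days and three weeks.

Failure on the antibacterial antibiotic alone implicates that drug, while failure only after inoculation, even without selection, indicates bacterial injury. If unselected explants regenerate but show few reporter spots, improve delivery. Plentiful spots that die under selection suggest excessive dose or weak marker expression, while surviving sectors without shoots suggest you are transforming cells that cannot regenerate.

If these changes fail, switch to a more meristematic explant or another selectable marker.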